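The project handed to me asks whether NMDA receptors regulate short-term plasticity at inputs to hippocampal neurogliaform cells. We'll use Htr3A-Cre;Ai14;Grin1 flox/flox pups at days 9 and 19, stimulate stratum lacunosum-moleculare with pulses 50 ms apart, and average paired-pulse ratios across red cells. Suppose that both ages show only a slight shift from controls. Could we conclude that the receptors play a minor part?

The claim would rest on a group mean, with nothing to show that each member was affected. A large change in some members and none in the others averages out to a small change in all. I remember this from transfections with several plasmids, where many marker-positive cells, for reasons unknown, don't express the full set, and output per complete cell gets understated.

Red neurons with working receptors would do that to me, so I could be calling a major role minor. Agreement between ages wouldn't reassure me. At both, this driver removes all synaptic NMDA current from only about a quarter of labelled cells, and half keep NMDA/AMPA ratios above 1. Nkx2.1-Cre nearly abolishes the current with the same allele, so penetrance must be calibrated driver by driver.

I'll finish every recording by dividing isolated NMDA current at +50 mV by AMPA current at −70 mV, with GABA receptors blocked. My cutoff will be the lowest ratio in controls of the same age and lineage. If cells below it change while escapers in the same slices resemble wild type, the effect is probably cell autonomous.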